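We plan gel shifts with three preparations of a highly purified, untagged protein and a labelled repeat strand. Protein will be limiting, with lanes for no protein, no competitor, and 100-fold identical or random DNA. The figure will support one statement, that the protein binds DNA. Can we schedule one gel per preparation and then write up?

The familiar objection, binding by a fusion tag, doesn't apply to untagged protein. Your competitor lanes do set an abundant rival against the probe for a short supply of protein. Weak binders can win such contests, so random DNA may erase the shift even if the protein is quite selective. That misleads people who go on to call it nonspecific.

Your statement makes no claim about preference, however. Whether the protein favours this strand, its complement or neither, a protein-dependent shift shows DNA binding, and nothing in the competitor lanes would undo it.

Keep your schedule. Run the three gels, compare the no-protein and no-competitor lanes, and if the shift reproduces, report that the protein binds DNA.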